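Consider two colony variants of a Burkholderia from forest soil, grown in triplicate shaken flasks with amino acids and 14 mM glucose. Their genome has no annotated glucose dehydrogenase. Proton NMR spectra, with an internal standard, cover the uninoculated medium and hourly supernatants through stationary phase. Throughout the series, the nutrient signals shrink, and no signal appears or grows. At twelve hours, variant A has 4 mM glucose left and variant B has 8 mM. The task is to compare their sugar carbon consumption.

Glucose loss overstates consumption when cells oxidize the sugar and leave gluconate or 2-ketogluconate in the medium. This can involve most of the glucose, even in Burkholderia with no annotated glucose dehydrogenase, and consumption must then be calculated from the sum of all three compounds. Both products give proton NMR signals, however. Here no signal appears or grows in a closely spaced series covering all of growth. Their accumulation is therefore negligible, and the ordinary glucose calculation applies.

1. Take the starting concentration from the uninoculated medium, which contains 14 mM glucose.

2. For each flask, subtract the concentration at the chosen time. Using the twelve-hour values, A has consumed 14 − 4 = 10 mM and B has consumed 14 − 8 = 6 mM.

3. Multiply by six carbons per molecule. A has consumed 60 mmol/L of sugar carbon and B has consumed 36 mmol/L, or about 71% and 43% of the 84 mmol/L supplied.

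4. Calculate the mean and uncertainty from each set of three flasks. If the difference of 24 mmol/L is clearly larger than its uncertainty, conclude that A has consumed more by twelve hours.

5. Repeat for the other times and plot the results against growth. The time at which glucose becomes undetectable can be read as the time of sugar exhaustion.

6. Check that biomass is plausible given the carbon removed from both glucose and amino acids. Consumed carbon includes what was respired, so it will not all be recovered in cells.

Report these values as net sugar carbon consumption, noting that the spectra showed no accumulating products. No further assay or correction is needed for these cultures.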